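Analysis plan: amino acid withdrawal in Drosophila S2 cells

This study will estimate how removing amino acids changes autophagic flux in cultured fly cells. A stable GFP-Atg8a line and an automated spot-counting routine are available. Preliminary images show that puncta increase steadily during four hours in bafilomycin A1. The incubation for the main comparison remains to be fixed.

Steady accumulation could include drug-induced puncta unrelated to autophagy. We will therefore set the incubation using a matched Atg1 knockout with the same reporter, after verifying that it lacks autophagy.

Both lines will receive bafilomycin or vehicle in both media over a time course, with about 200 cells per group and time across three independent experiments. Viability and lysosomal acidity will be monitored. We define Δ as mean puncta with drug minus mean puncta with vehicle.

The window opens when lysosomes are impaired and parental Δ is reproducibly positive. It closes when knockout Δ departs from zero, however incomplete the inhibition, or earlier upon saturation or deterioration. One time inside it will serve both media. At that time, the confidence interval for knockout Δ must exclude effects that would alter our conclusion. Otherwise, we will change the dose or inhibitor.

We will report log2(drug mean/vehicle mean) per experiment, Δ and both means as relative measures, and cross-check with separately calibrated protease inhibitors. This design cannot detect genuine autophagy induced by bafilomycin itself.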